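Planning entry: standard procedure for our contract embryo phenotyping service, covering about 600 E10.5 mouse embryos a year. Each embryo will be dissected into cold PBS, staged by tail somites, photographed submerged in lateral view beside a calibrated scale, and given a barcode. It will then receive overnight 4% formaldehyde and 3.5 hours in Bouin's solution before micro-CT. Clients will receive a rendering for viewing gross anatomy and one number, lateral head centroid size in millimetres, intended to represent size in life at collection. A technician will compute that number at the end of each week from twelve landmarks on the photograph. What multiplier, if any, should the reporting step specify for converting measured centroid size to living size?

Any multiplier must correct a change occurring between life and the moment the measured image is captured. Formaldehyde and Bouin's solution can shrink embryonic tissue appreciably (although laboratories report mixed results on this), so landmarks taken from the micro-CT volume would underestimate living size. Here, however, the landmarks come from a photograph taken before either fixative. Computing the number at the end of the week does not alter that image, and the rendering serves only for viewing anatomy.

The relevant exposure is therefore dissection into cold PBS. This medium is approximately isotonic, and the time needed to count tail somites gives little opportunity for head dimensions to change. Loss of circulation may slightly alter vessel filling, but provides no basis for a fixed correction to the head outline. Submersion also supports the soft tissue and prevents drying or flattening by surface tension.

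Optically, a flat liquid surface changes apparent depth but has a negligible effect on lateral dimensions viewed from above, and the calibrated scale beside the embryo supplies the conversion to millimetres. Small departures from a true lateral pose cause little foreshortening: a ten-degree tilt shortens one axis by about 1.5%. Projection into two dimensions is appropriate because the reported quantity is explicitly lateral size.

Centroid size is the square root of the summed squared distances of the landmarks from their centroid. It scales directly with length, and using the same twelve landmarks throughout keeps embryos comparable. Ordinary placement error mainly adds scatter, which multiplication cannot remove.

The reporting step should specify no multiplier. Report the centroid size in millimetres directly from the calibrated photograph of the fresh embryo. This can be taken with high confidence to represent size in life at collection.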